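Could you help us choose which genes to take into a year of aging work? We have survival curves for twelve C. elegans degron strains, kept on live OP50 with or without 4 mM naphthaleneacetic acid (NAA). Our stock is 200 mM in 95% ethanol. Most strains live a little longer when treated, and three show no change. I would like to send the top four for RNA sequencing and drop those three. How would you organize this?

Hold the shortlist until you know what the plates contributed. A modest benefit shared by most strains could reflect reduced food or ethanol exposure, and sequencing would capture those responses too.

First, examine the food. High doses of NAA or indole-3-acetic acid (IAA) from ethanol can leave thinner lawns than the water-soluble potassium salt, K-NAA. Moving between the two acids is thus unlikely to help. This rests on limited qualitative evidence, so seed all three from one culture, alongside plain and solvent plates, and look.

Second, pilot survival on both aqueous K-NAA and IAA, starting at 1 mM and verifying protein loss. Include untagged TIR1 animals throughout. Use plain controls for the salt and matched ethanol for the acid. Your present recipe delivers 95% × 4/200 = 1.9% ethanol, or about 0.48% at 1 mM. If lawns remain unequal, feed measured portions of concentrated bacteria.

Third, keep the three negatives in that pilot. A phenotype can appear with one auxin and be missed with the other, and you cannot assume which will reveal it.

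Then rank genes by the extension beyond that seen in equally fed untagged animals, and sequence under those validated conditions.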